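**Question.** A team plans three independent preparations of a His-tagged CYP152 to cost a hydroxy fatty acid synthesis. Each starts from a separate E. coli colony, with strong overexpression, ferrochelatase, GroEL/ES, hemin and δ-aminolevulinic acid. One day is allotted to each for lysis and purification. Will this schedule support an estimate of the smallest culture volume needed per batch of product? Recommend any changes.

**Model answer.** Pseudoreplication is not a concern, since each preparation has its own colony. However, all three assume that an enzyme leaves a supplemented culture with its cofactor installed. Strong expression can leave much of a protein unfilled, and replication cannot expose a shortfall common to every run.

Here, around half the CYP152 may lack heme, for unknown reasons. The replicates could agree closely while overstating the culture volume required, and hence the cost.

Each preparation should get two days, so that its lysate can take up hemin before purification. On the first, clarify with 0.1% polyethylenimine and centrifugation, measure total protein, and start a 16-hour incubation with 0.02 mg hemin per mg. On the second, centrifuge, run Ni-NTA and desalt. Occupancy should reach about 75%, and holoenzyme per liter should rise about 1.5-fold, potentially saving a third of the culture. Base the final costing on the measured heme content and total activity of these treated preparations.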